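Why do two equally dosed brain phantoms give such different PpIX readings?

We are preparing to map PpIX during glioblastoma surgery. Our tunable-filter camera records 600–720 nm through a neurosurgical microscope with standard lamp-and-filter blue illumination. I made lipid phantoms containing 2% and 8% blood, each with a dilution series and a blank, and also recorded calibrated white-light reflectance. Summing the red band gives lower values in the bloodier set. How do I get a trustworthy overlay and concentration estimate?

Accepted answer: Blood absorbs the light, but fix the spectral estimate before correcting for that. Your sum includes autofluorescence and reflected light leaking from the lamp. The leak climbs with wavelength and sometimes wins, so subtracting a background that can only descend also fails.

Regress each spectrum on PpIX, its photoproducts, a constant and (λ − 660)/60. Bound the fluorophore coefficients at zero, and **permit positive and negative slopes**. Look for leftover structure in both blanks before trying anything more elaborate.

Multiply (AᵀA)⁻¹, where A is the design matrix, by the residual variance to obtain the covariance. With PpIX amplitude a and its 99.99% half-width h, use max(0, 1 − h/a) as opacity, making a = 0 invisible. Expect your bloodier phantoms to have a higher detection limit, which is why a universal cutoff misleads.

For concentration, divide a by Rx·Rm^p, using reflectance at 465–485 nm for Rx and 625–645 nm for Rm. Calibrate p, the correction limits and the scale on phantoms varying in both absorption and scattering. Distrust this below about 1% blood. Support comes from one instrument, so compare against a contact probe.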